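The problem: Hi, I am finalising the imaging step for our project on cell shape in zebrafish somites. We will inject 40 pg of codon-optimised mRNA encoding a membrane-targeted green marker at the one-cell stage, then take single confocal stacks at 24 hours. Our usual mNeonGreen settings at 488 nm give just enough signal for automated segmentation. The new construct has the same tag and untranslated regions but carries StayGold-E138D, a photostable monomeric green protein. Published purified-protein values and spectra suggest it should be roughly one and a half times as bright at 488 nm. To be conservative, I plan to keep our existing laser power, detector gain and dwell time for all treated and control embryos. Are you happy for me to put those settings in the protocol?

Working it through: Keeping the settings is conservative only if the new marker gives at least as much membrane signal at 24 hours. The quoted advantage describes purified protein with a finished chromophore, so the question is how many such molecules reach that point in a somite.

The injected dose and untranslated regions are unchanged, and the coding regions should be similar in length, so the starting number of transcripts is comparable. Codon optimisation makes poor translation less likely, although a different coding sequence can still alter message lifetime. The shared tag gives little reason to expect mistargeting, and a monomeric protein should not cluster badly.

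Each chain must then fold and mature at about 28 °C, and survive while the message decays and the embryo develops. Purified-protein brightness says little about the fraction that stays dark or is degraded. As background knowledge, mNeonGreen matures quickly and efficiently, and mutations that break up a dimer can compromise folding or stability. A full day makes modestly slower maturation fairly harmless, but it does not recover protein that misfolded or disappeared. The stated facts do not establish the yield for this variant in fish.

At the microscope, excitation mismatch is already covered by the comparison at 488 nm. Saturation is improbable when the present signal is barely adequate. Photostability contributes little in a single stack at unchanged exposure.

The margin is therefore thin. If the yield of fluorescent protein is below about two thirds of that of mNeonGreen, segmentation will start to fail. The dimmest or most irregular cells would probably drop out first, which could bias the shape comparison even with identical settings across groups.

These settings should not enter the protocol yet. A dimmer result is a real risk, though far from certain. Inject a few siblings with each construct, image them at 24 hours, and run the actual segmentation. If the new marker falls short, increase dwell time or laser power, which its photostability should tolerate, and then fix the passing settings for all embryos.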